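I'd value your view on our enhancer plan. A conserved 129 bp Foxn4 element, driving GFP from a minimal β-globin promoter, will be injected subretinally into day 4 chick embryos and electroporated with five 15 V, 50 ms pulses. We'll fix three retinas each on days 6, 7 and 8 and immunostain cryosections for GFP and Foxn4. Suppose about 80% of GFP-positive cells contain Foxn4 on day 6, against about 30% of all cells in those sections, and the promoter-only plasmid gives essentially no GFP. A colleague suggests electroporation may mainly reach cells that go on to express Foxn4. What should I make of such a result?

Delivery bias can be sized against the observed enrichment. If 30% of cells contain Foxn4 and the element were indiscriminate, reaching 80% would require Foxn4-positive cells to be about nine times likelier to carry plasmid than negative cells. If the bias worked by simple exclusion, over 60% of all day 6 cells would have to come from an inaccessible, Foxn4-negative population.

Subretinal DNA does favour cells touching the apical surface, chiefly progenitors, and largely misses ganglion cells that have already detached. At day 4, however, the great majority of retinal cells are still progenitors, and they are multipotent, producing both Foxn4-positive and Foxn4-negative descendants. Excluding a roughly estimated 10 to 20% of cells would lift the baseline only to about 33 to 38%. Even excluding a third would give just 45%. The pulses have no evident way of selecting strongly among neighbouring progenitors according to their expression two days later.

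Timing could also distort the overlap. With cycles of very roughly 12 to 24 hours, two to four divisions occur by day 6. Plasmid is diluted in cycling cells and retained in those that exit early and switch Foxn4 off. GFP, with a half-life of about a day, also outlasts transient Foxn4 expression. Both effects should mainly lower the overlap, so they could explain some of the unmatched 20%, and a further decline on days 7 and 8, but would hardly create the enrichment.

The result is therefore good evidence that the element is an enhancer preferentially active in Foxn4-expressing retinal cells. The silent promoter-only plasmid shows that expression depends on the element, and plausible delivery bias is much too small to explain the selectivity. Co-electroporating a ubiquitous red reporter would give the exact baseline and confirm delivery in the controls, but is unlikely to change that reading.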